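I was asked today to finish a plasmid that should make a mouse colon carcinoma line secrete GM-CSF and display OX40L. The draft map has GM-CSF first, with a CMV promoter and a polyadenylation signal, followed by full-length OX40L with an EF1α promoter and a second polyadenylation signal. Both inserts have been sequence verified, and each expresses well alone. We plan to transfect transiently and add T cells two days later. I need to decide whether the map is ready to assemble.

OX40L is a type II membrane protein, and it sits behind a secreted cytokine, so I should think about order. That arrangement is a concern when a 2A peptide joins the two in one reading frame. The ligand can then almost vanish from the surface while the cytokine is secreted normally, possibly because the upstream signal peptide has already committed the ribosome to the translocon. In such a construct I would move the ligand to the front.

On this map, however, each gene has its own promoter and polyadenylation signal. There will be two messages, and a ribosome making OX40L will begin at the OX40L start codon without having translated any GM-CSF. The concern does not apply, and I have no reason to redraw anything.

I will assemble the plasmid as drafted, confirming that each gene has a Kozak sequence and a stop codon. GM-CSF keeps its signal peptide, and OX40L keeps its signal anchor. After sequencing, I will do our routine surface stain and supernatant ELISA, then set up the T cells.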